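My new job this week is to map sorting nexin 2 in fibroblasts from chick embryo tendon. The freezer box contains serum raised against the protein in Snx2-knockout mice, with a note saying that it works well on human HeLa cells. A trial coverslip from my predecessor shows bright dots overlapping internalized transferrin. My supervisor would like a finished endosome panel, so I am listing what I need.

The first thing I need is lysate from these very cultures. HeLa cells tell me nothing dependable about SNX2 levels in embryonic chicken tendon. SNX1 also sits on endosomes, so if it dominates here, a little cross-binding could draw all those dots. I am tempted to trust the mice's tolerance of their own SNX1, but immunization can overcome that.

I will blot for SNX2 and its relatives with antibodies that recognize the chicken proteins, including an SNX2-rich sample and purified standards so that I can compare amounts. Samples lacking either SNX1 or SNX2 will let me assign the serum's bands.

Because fixed cells may behave differently from blots, I also need control cultures and verified knockdowns of each protein, stained in one session. Dots that ignore SNX2 depletion but fade with SNX1 depletion point to SNX1. In that case I will adsorb the serum on purified SNX1 and start validation again. Undetectable SNX2 would mean choosing another cell type.

My provisional legend will say only "antiserum labeling of endosomes."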